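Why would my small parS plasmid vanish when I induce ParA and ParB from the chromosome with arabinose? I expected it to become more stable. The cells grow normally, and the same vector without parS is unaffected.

Most likely you're making too much ParB. It loads at parS and spreads over neighbouring DNA, and in excess it can silence genes several kilobases away. On a small plasmid, that can shut down replication. Your unaffected control and normal growth both fit an effect acting through parS.

There are three possibilities worth separating, in this order:

- ParB spreading is blocking replication. Lower its expression and move parS as far from the replication region as you can, although a small vector may not offer enough distance.
- Excess ParB, or too little working ParA, is holding the copies in clusters that segregate worse than free plasmids would. Check the parA sequence and translation signals, and keep the native operon arrangement to preserve the ratio.
- ParB is silencing the resistance gene, so the plasmid only looks lost. This applies if you score by resistance, particularly on plates containing arabinose. Recover cells on nonselective glucose plates, then patch and check by colony PCR.

I'd start with a tenfold arabinose series from 0.00002% to 0.2%, plus uninduced and 0.2% glucose controls. Run both plasmids without antibiotic for about 20 generations and score retention after recovery on glucose. Better retention at low induction and loss at high induction points to dosage. Bear in mind that intermediate arabinose can give a mixture of fully on and off cells, unless your strain expresses its transporter constitutively.

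At full induction, also sample every generation or two for retention and for qPCR of plasmid relative to chromosome. A replication block roughly halves that ratio each generation. With clustering, plasmid-free cells appear while the population average initially changes little. If you need confirmation, a spreading-defective ParB should relieve silencing, though it will usually lose partition activity too.

If the results point to spreading, try confining ParB with bound LacI. Put a symmetric, high-affinity lac operator on each side of parS, keeping the replication region and marker outside. Add lacIq to the backbone, since the host's LacI supply may be too low, and leave out IPTG, which releases the roadblock. It may not hold against strongly induced ParB, so repeat the arabinose series with and without lacIq.

If no dose stabilises the plasmid, weaken expression or put the whole cassette on the plasmid under its native promoter, between the same operators and with lacIq. Many plasmid par operons regulate themselves, and their benefit shows best on a low-copy backbone such as a par-deleted mini-F.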